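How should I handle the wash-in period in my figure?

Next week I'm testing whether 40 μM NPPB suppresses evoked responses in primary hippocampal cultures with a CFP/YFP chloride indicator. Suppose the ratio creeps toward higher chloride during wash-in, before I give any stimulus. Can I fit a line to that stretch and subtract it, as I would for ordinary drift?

Leave it in, because that creep could be chloride. NPPB does push the resting signal upward in hippocampal cultures, despite being a channel blocker, and detrending would erase the effect.

Do another wash-in with gluconate replacing all but 8 mM of the bath chloride. The creep should vanish, although the support for that is just a few neurons without a pH control. If it stays, look for acidification or optical interference. Otherwise, plot both uncorrected traces together and describe the normal-saline rise as a probable chloride increase.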